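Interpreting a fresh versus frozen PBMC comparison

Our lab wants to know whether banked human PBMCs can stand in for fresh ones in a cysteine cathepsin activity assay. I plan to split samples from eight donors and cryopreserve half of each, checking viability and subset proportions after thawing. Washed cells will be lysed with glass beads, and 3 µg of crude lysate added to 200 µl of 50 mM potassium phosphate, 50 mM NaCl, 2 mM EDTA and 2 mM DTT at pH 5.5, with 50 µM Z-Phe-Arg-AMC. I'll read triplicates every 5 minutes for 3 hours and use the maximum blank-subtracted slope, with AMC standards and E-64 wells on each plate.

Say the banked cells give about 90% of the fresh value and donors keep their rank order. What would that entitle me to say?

The enzyme first has to survive banking inside cells that are recovered. Monocytes carry much of the cathepsin activity in PBMCs, so their selective loss, or leakage from damaged cells during washing, would lower activity per microgram. A hidden large loss would need a similarly large compensating gain. The viability and subset checks address this, and 90% retention with preserved donor order makes such a coincidence unlikely.

Lysis then exposes the cathepsins to cytosolic cystatins. If cystatins make up roughly 0.01–0.1% of the protein, 3 µg in 200 µl gives about 0.1–1 nM. That is well below the tens of nanomolar needed for cystatin B to inhibit cathepsin B substantially, so dilution should release most of this enzyme, probably the main contributor to Z-Phe-Arg-AMC cleavage here. Tighter-binding cathepsins such as L may remain partly masked. This narrows what the assay sees, but both halves undergo the same lysis and dilution, and there is little reason for freezing to shift the inhibitor balance greatly. Activity proportional to lysate input in both preparations would confirm that inhibition is not distorting the comparison.

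In the well, DTT restores reversibly oxidised enzyme, so mild oxidation during storage would go unseen, which is acceptable when the intended assay also contains DTT. The maximum slope accommodates an activation lag and later substrate depletion, the standards convert fluorescence to product, and E-64 identifies the cysteine protease share.

The result would support using banked PBMCs in place of fresh ones for comparing donors in this assay, with about 10% lower E-64-sensitive activity per microgram, under the freezing conditions and storage time tested. The paired ratios and their spread should be reported, and fresh and banked samples should not be mixed within a comparison without allowing for that offset. The claim covers measurable lysate activity, and does not extend to individual cathepsins or activity inside living lysosomes.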